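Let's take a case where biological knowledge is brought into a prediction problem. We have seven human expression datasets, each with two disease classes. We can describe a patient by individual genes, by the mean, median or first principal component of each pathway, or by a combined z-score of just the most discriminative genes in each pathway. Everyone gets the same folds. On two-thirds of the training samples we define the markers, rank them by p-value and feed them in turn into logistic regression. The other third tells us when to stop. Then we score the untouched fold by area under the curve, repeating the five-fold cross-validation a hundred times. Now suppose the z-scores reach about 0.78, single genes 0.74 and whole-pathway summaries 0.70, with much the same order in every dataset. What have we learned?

Each processing step does something besides its main job, so I would follow the data through them. Choosing discriminative genes within a pathway also makes the resulting training p-values optimistic. That can produce a poor ordering or an overfitted model, but it cannot inflate performance on a fold that played no part in selection. The stopping set uses up training samples and adds noise, but every method pays that cost on the same splits.

Ranking by p-value also admits redundant markers, and logistic regression becomes unstable with many correlated inputs. Could this favour one representation? It could somewhat, since top genes are often correlated, but overlapping pathways produce redundant scores too. The stopping rule lets each method keep its own suitable model size, so none is forced to carry hundreds of coefficients. Another classifier might narrow the 0.04 lead over single genes, but nothing here suggests a handicap that would reverse the order across seven datasets.

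The summaries have side effects of their own. Means and medians dilute responsive genes with unresponsive ones, and can cancel opposing changes. The first principal component follows the largest variance, whether or not it concerns disease. Selecting members before averaging avoids much of this while still reducing noise. These are real properties of the methods being compared, and they explain the order naturally. That noise reduction can also occur in arbitrary gene groups, so assigning the gain specifically to biological membership would take size-matched random sets.

You have learned that, under a fair common procedure, summarising a pathway's discriminative members predicts modestly better than single genes, by about 0.04 AUC, and better than whole-pathway summaries, by about 0.08. Using pathways is not automatically helpful, since summarising them whole does worse than ignoring them. I would report that ranking as it stands and use the selected-gene z-scores for this task.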